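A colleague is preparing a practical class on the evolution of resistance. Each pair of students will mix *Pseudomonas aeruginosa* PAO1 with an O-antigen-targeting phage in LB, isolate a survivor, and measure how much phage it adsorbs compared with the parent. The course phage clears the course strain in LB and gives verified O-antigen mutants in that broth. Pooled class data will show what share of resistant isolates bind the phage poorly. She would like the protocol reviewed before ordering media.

The protocol is sound. The medium would be a concern with a phage that multiplied in LB but killed too weakly to select mutants. Some LUZ24-like phages behave that way on PAO1, and yield Psl receptor mutants in acetate minimal medium instead. That finding varies from lab to lab, so anyone facing weak killing should test both media beside uninfected cultures.

Here the phage already clears the strain in LB and produces verified receptor mutants, so the difficulty does not arise. Minimal medium would add preparation, and some O-antigen phages kill less well in it.

Each pair should begin with its own colony and run a phage-free tube beside the infected one, checking that only the infected tube clears. They should streak a survivor three times and confirm resistance with a spot test. For adsorption, they should titre the phage left free after incubation with equal numbers of mutant or parent cells, using a cell-free tube as the reference.

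She should order the LB and run the class as written.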